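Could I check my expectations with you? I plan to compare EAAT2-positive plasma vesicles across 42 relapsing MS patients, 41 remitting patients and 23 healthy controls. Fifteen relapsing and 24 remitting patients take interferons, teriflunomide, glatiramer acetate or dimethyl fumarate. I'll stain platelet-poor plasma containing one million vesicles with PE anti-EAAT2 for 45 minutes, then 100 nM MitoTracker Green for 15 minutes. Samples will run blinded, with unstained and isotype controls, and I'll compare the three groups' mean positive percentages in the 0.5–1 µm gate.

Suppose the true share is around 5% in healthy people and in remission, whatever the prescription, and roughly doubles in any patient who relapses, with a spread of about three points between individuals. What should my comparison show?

The cytometer counts individual particles in your size gate, and the PE antibody marks those with accessible EAAT2, with the unstained and isotype controls helping you set the threshold. MitoTracker Green is read in a separate channel, with the usual compensation for spillover into PE. Because you stain a fixed number of vesicles and report a percentage, someone who simply has more vesicles won't automatically score higher. Each group's mean should therefore track its true positive share.

The thing I'd pause over is treatment, since about 36% of your relapsing patients take a drug, compared with 59% of those in remission and none of the controls. Could that imbalance create or hide a difference? It could if the drugs changed the EAAT2-positive share or blunted its rise in relapse. But in the case you describe, remission sits at 5% whatever the prescription, and relapse doubles it in any patient. Treated and untreated people have the same expected value within each group, so mixing them in different proportions leaves the means where they are.

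That leaves the size of the effect against the scatter. Taking your three points as a standard deviation, the standard error is roughly 0.5 points for each patient group and 0.6 for the controls. The five-point gap then has a standard error of about 0.7 against remission and 0.8 against healthy people. That is a separation of six to eight standard errors, which you would be very unlikely to miss.

So you should see about 10% in relapse and about 5% in both remission and health. A Welch ANOVA with corrected pairwise comparisons should put relapse clearly above both other groups, with p most likely below 0.001, while remission and health should be indistinguishable. Individual values will overlap somewhat, but the relapse mean should stand out at roughly double.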